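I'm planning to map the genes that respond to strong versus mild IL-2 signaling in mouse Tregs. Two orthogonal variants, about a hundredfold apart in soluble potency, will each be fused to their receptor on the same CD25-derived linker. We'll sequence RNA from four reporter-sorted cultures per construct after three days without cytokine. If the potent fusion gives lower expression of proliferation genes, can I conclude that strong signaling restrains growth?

Your labels, strong and mild, are borrowed from free molecules and applied to ones that can never leave their receptors. In such an arrangement, output depends on how long the receptor survives as well as how readily it binds. Tight partners probably engage early and are cleared early, though that account awaits testing.

Your supposedly strong arm may thus be the one receiving almost no signal. Its quiet proliferation genes would then reflect cytokine starvation, and you would be reporting the effects of too little stimulation as the effects of too much.

In this system, tethering can invert the potency order: the weak variant can maintain STAT5 activity while the potent one leaves a transcriptome close to that of starved cells. Few variants have been examined, so assign signal strength by measurement. Sequence starved and cytokine-fed controls too, and measure phospho-STAT5 at 15–18 hours after transduction and at harvest. Low readings at both times, without Socs2 or Cish induction, would argue against excessive signaling.

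To obtain a real gradient, first screen several affinities, including attenuated ones, against both CD25-derived and glycine-serine linkers. Pick your strong and mild arms by sustained phospho-STAT5 and by the change in reporter-positive fraction from day one to day five of withdrawal.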